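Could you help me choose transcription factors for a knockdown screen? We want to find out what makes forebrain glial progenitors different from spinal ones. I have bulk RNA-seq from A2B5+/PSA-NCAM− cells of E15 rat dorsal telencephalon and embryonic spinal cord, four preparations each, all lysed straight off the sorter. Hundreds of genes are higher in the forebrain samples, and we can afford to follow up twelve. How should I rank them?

Hold off on ranking, because your forebrain samples are probably close to 80% neurons. Postmitotic neurons there pass both gates, however tightly you draw them. Many top hits could therefore be neuronal, while progenitor transcripts could be diluted four- to fivefold.

1. Repeat the isolation from both regions and count βIII-tubulin+ cells. The expected proportion rests on little evidence, so get your own.
2. Remove the neurons through their poor survival and adhesion. Use fibronectin/laminin dishes and serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF for about seven days. Include two passages and discard nonadherent cells.
3. Treat the spinal cells identically, or you will confound region with culture.
4. Verify that companion wells have lost βIII-tubulin staining, and that differentiation gives GalC+ and GFAP+ cells without neurons.
5. Sequence the new samples, then rank differentially expressed transcription factors by effect size and consistency across preparations.

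Your twelve candidates will apply to cultured progenitors. If you need regional differences as they exist in vivo, pilot single-cell sequencing and compare the progenitor clusters instead.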